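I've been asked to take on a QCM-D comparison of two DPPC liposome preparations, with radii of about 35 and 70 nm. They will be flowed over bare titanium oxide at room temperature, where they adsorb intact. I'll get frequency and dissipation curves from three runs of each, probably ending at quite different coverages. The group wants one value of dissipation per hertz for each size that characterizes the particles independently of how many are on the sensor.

Normally I would extrapolate ΔD/|Δf| linearly to zero frequency shift, and the weakness of that is that the intercept can depend on which points I fit. When does that bite? It happens with tethered liposomes and exosomes, where ΔD goes roughly as |Δf|^0.85 and the ratio picks up about 40% for each factor of ten down in signal. Those samples have to be compared at equal |Δf|.

Mine will sit on the oxide itself, with nothing holding them off it. Directly adsorbed liposomes don't show that power-law drift, so the ordinary extrapolation is the right analysis. Here is how I'll do it.

1. I'll use one buffer, temperature and sensor cleaning procedure throughout, and process every run at the same overtone with the same frequency normalization. Size should be the only thing that differs.

2. I'll let the baseline settle in buffer, then zero Δf and ΔD just before the liposomes arrive. The early points matter most for this fit, and they are the ones an offset would distort.

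3. I'll inject suspensions dilute enough to give plenty of readings while the surface is still sparsely covered.

4. For every reading I'll calculate ΔD/|Δf| and plot it against |Δf|, leaving out the very first points, where the denominator is barely above noise.

5. I'll fit the low-coverage stretch of each run to ΔD/|Δf| = R₀ + m|Δf|. The intercept R₀ is the ratio in the limit of isolated particles, so it won't matter that the runs finish at different coverages.

6. I'll average the three intercepts for each size and give the group those two means, with their spread, units and overtone.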